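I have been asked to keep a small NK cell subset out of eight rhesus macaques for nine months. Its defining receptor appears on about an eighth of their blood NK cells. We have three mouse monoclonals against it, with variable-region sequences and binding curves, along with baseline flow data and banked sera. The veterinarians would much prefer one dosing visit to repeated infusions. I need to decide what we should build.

Most people would begin by grafting the mouse binding loops onto rhesus frameworks, or adding immunosuppression, because AAV-delivered HIV antibodies often vanish under anti-drug antibodies (ADA). But those antibodies carry unusually heavy somatic mutation, which correlates with ADA, so they may greatly overstate my risk. Mouse variable domains can support many months of depletion. Grafting could cost me affinity, and drugs would disturb the NK cells. I will pilot a simple chimera.

Among our good binders, I will favor the one nearest its own germline and leave its variable domains unchanged. They go onto rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag. The cassette needs a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ untranslated region to reduce expression in antigen-presenting cells.

I will compare native and codon-optimized versions of each chain, take the best-expressing pair, and recheck binding. Animals must be AAV9-seronegative, and all their receptor allotypes must bind. Each gets AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppression.

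Then I will follow serum antibody, ADA, and cell counts together. Blood targets should nearly disappear within about two weeks, with antibody settling at tens of µg/mL by three months. A few µg/mL of ADA around the expression peak, near week six, is no reason to quit. I will reconsider grafting or drugs if ADA climbs while antibody collapses and cells return. Tag staining will reveal coated survivors, and I must check receptor-positive CD8 T cells, which may also go.

The evidence is thin, resting on one antibody against a scarce target, and SIV infection may have softened later ADA. My pilot should therefore confirm durability in uninfected animals before I commit all eight.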